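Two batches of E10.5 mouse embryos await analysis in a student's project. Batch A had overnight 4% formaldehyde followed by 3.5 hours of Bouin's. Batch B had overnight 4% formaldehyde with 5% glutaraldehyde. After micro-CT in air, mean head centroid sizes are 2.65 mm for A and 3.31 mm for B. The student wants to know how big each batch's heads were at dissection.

Question 1. What are the fresh sizes?

Divide each measurement by the fraction its preparation retains. For A, 2.65 ÷ 0.735 is about 3.6 mm. For B, 3.31 ÷ 0.92 is also about 3.6 mm. The fixatives could explain the whole gap. No cube root is involved, as centroid size has units of length.

Question 2. Why not assume that both shrank by 15%?

That would undercorrect A and overcorrect B, leaving a false difference. Bouin's can shorten these heads by upwards of a quarter, whereas formaldehyde–glutaraldehyde mixtures take off only some 2–8%.

Question 3. What remains to be checked?

Both divisors need local confirmation, since the evidence is sparse and inconsistent across labs. Split a litter between the recipes, landmark matching submerged photographs taken fresh and after processing, and calculate processed mean size over fresh mean size. Also examine each head's Procrustes distance from its fresh form, after accounting for somite stage. Good size retention does not prove that shape withstood scanning in air.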